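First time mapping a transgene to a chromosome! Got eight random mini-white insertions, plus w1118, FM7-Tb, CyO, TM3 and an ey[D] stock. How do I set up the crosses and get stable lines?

Map each insertion by following eye colour through males, which have no meiotic recombination. Keep the eight lines separate, using about five virgins and three males per vial at 25°C. First check that your CyO, TM3 and ey[D] stocks have a white mutant background, because wild-type white hides mini-white. If they don't, cross w1118 in.

Start by crossing a single transgenic male from each line to w1118 virgins. If all daughters have coloured eyes and all sons are white, the insertion is on the X. Colour in both sexes means it is autosomal.

For autosomal lines, cross coloured males separately to w; CyO and w; TM3 virgins. Take coloured Curly sons, or coloured TM3 sons (Stubble or Serrate, depending on your version), cross them to w1118 virgins and score 50 to 100 offspring. If colour and Curly never occur together, the insertion is on 2. If colour and TM3 never do, it is on 3. If it assorts independently of both, test ey[D] the same way. Fourth chromosome insertions are rare and often variegate. Well over half coloured offspring, or several shades within one sex, suggests multiple insertions that need separating.

For stocks, intercross coloured virgins and males carrying the appropriate balancer opposite the insertion. Their non-balancer offspring are homozygotes, usually with darker eyes, and can found a stable line. If these are absent or sterile, keep the line balanced. For the fourth, use ey[D] in the same way.

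For X insertions, you usually won't need FM7-Tb. Simply cross heterozygous daughters to transgenic males, pick the darkest virgins, and mate them singly to transgenic males, keeping vials that give no white sons. If homozygous females are sterile, balance over FM7-Tb or an ordinary FM7c and follow it by Bar. Keep FM7-Tb out of the ey[D] crosses, because the FM7-A version carries its essential X tip on an unmarked chromosome 4, which distorts the ratios.

Always compare eyes at the same age and sex, since mini-white darkens with age and is often stronger in males.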